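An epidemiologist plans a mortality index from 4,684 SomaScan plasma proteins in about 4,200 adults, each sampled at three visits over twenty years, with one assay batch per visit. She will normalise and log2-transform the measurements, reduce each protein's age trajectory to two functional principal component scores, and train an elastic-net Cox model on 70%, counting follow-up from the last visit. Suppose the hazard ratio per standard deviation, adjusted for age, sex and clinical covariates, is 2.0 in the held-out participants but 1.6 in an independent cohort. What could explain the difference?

Consider what a protein goes through before it becomes a score. It waits in a tube while platelets and other cells may leak their contents, spends years frozen, then thaws and must retain the shape its aptamer recognises. First-visit proteins may wait twenty years longer and are measured in a different batch.

Could that masquerade as ageing? It could distort the average trajectory, but a shift shared by everyone at a visit largely preserves their ranking, and age adjustment absorbs much of the remainder. To create the mortality association, handling would have to track who later dies, which is unlikely. Still, weights learned under one handling history will fit another less well. The log hazard ratio falls from 0.69 to 0.47, about a third, and technical differences could plausibly explain part of that.

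The protein also reports on a particular person. Your held-out participants share recruitment, visit spacing and survival to the third visit with the training set. Elsewhere, different ages, causes of death, follow-up or fewer samples can weaken the association. Even a standard deviation one-third smaller would explain the whole gap if each cohort is scaled separately.

The likeliest reading is a real predictor showing ordinary attenuation in a new population and assay run, with some sampling error. Classic overfitting is a poor explanation because 2.0 already comes from held-out people. Compare confidence intervals using the training loadings, weights and standard deviation over matched follow-up, and treat 1.6 as the better guide to performance elsewhere.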